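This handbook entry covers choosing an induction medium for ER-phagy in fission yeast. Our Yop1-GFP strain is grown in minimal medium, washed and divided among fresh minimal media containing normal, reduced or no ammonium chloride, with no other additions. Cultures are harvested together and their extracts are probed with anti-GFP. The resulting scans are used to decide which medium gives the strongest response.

1. Read the media recipes before interpreting the scans. When one culture receives DTT, its vacuolar proteases may be inhibited, and ranking it against starvation requires microscopy of cargo capture or delivery. These media differ only in nitrogen supply, so the standard cleavage analysis applies.
2. Measure the free GFP and intact Yop1-GFP bands on an unsaturated exposure, subtracting local background. Saturation would undercount the brighter band.
3. Divide the free GFP signal by the sum of both bands. Using a fraction from within each lane allows for differences in the amount of reporter loaded.
4. Deduct the fraction found in normal medium. This removes basal turnover and leaves the response to nitrogen limitation.
5. Run an autophagy-null strain alongside. Loss of the induced band confirms that the processing depends on autophagy.
6. Repeat with independent cultures and select the medium with the largest reproducible increase. Record the harvest time, because the order may change with longer incubation. The blots are sufficient for this choice.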